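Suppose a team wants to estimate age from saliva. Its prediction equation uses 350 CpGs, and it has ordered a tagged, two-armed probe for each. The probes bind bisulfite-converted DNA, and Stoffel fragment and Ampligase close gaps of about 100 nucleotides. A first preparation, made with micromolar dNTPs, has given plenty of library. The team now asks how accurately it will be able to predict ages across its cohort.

Before we discuss accuracy, we need to know whether that library contains the CpGs. An empty circle amplifies perfectly well and tells you nothing about age.

You would expect generous dNTPs to help a polymerase. Here they can leave you with fewer inserts, for reasons that remain unsettled. Start at 5–50 nM and fill for 16 hours at 50 °C. Will you run out? Maximum demand is genome copies times targets times gap length. With 100 ng of DNA, this panel needs under 2 fmol, while 25 µL at 5 nM holds 125 fmol.

Not every laboratory sees this benefit, so test it. Run all the probes at 5, 50 and 500 nM, at both 50 and 53 °C, and sequence. Shortlist conditions by insert fraction, then pick the one covering the most targets. Collapse duplicate tags and compare methylation against another assay.

Now return to the equation. Perhaps only half of this unbalanced panel will be usable. You must either refit and validate the predictor on dependable sites or, if every marker is essential, consider multiplex amplicon sequencing.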